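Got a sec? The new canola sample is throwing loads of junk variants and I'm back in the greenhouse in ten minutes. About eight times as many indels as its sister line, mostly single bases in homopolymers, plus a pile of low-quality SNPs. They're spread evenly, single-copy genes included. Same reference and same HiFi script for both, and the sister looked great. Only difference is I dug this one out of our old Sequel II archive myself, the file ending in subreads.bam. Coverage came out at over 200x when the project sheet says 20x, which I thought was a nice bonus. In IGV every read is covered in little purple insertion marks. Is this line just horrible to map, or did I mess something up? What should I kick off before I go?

Your line is probably fine: you picked up raw subreads instead of HiFi reads. Each is a single pass over a molecule with roughly 10% error, mostly indels, hence the purple marks. The 200x counts repeated passes over the same molecules.

First, spend two minutes checking that run's archive for a file ending in hifi_reads.bam, ccs.bam or hifi_reads.fastq.gz. If it's there, start your usual script on it. A plain reads.bam also works once filtered to rq of at least 0.99.

Otherwise, submit this as a batch job with your filename, using ccs from Bioconda's pbccs package:

ccs movie.subreads.bam movie.hifi_reads.bam --min-passes 3 --min-rq 0.99 -j 32

Request 32 cores and allow a couple of days for a full SMRT Cell. For a faster result, index with pbindex and split it across jobs using --chunk. Check that it starts before you leave, and queue your script to follow with a fresh output directory so it can't reuse the bad alignment.

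Discard the current VCF, since filtering won't rescue it. The rerun should give about 20x and an indel count near the sister's. If coverage falls well short, check the ccs report and whether the sample had a second cell.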